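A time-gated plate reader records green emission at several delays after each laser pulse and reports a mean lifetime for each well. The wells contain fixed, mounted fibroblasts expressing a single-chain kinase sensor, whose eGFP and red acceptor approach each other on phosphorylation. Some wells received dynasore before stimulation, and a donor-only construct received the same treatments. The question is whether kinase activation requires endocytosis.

Measure dynasore's own fluorescence before converting these lifetimes to FRET. It can persist through fixation and washing into the mountant, so every gate may collect drug photons.

Intensities add, giving I(t) = Icell(t) + Idrug(t). Averaging over photons, with drug share f, gives

τmeasured ≈ (1 − f)τcell + fτdrug.

Now suppose there is no transfer, so both constructs have true lifetime τ. With drug shares fs in sensor wells and fr in reference wells, the usual ratio yields

Eapparent = 1 − τsensor/τreference = (fs − fr)(τ − τdrug)/[τ − fr(τ − τdrug)].

Because dynasore decays much faster than eGFP, this vanishes only for equal shares. Matching treatments cannot ensure that, and dimmer sensor wells will appear activated.

Persistence is poorly characterised across protocols, so process cell-free and untransfected wells with drug and vehicle, and inspect both raw channels. Estimate each share as drug-dependent untransfected counts over total expressing-cell counts. Unless f(1 − τdrug/τ) is well below the expected efficiency change, replace the drug.

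Finally, transfer depolarises acceptor emission under polarised donor excitation. If lifetime falls while acceptor anisotropy climbs, suspect immobilised drug.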